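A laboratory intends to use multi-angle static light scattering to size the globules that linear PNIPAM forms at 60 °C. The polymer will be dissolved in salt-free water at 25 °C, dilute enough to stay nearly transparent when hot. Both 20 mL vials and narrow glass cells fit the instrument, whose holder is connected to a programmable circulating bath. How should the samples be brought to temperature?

Multiple scattering often troubles work on heated polymers, but is of little concern in so clear a sample.

Notice instead that the objects to be measured are created by the heating itself. Whenever particles form and then cease to exchange material, the speed of their formation can fix their size. An apparently incidental choice of apparatus becomes part of the preparation.

Free PNIPAM makes smaller globules when driven quickly through 32–35 °C, possibly because more nuclei compete for the chains. In water, waiting does not erase that history, whichever instrument takes the reading. A large vial warming along with the bath would give bigger globules than a narrow cell heated abruptly, and either value might be mistaken for a constant of the polymer.

The heating rate must therefore be chosen and recorded. Preheat the holder to 60 °C and transfer a narrow cell straight from 25 °C. With a thermocouple in a matching cell, confirm at least 10 °C/min through the transition. Once the sample is at temperature, allow about 30 seconds, or longer if the signal drifts, and measure. Keep concentration fixed, since it also affects globule size. Map the transition separately in 1 °C steps from 30 to 36 °C, and quote every hot size with the rate that produced it.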